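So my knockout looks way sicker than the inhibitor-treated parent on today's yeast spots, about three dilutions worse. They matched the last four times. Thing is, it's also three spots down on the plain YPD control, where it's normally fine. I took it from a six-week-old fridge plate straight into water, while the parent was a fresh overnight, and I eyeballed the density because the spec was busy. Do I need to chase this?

No, this is almost certainly the inoculum. The knockout is down by the same three spots on plain YPD, so there's no extra defect to explain. Six weeks in the fridge costs viability, and eyeballing the density could have added to the gap.

Restreak both strains from the freezer, grow overnights side by side, and match them to an OD600 of 0.5 before making your usual dilutions. If the spec is busy, use a plate reader or haemocytometer. Record today's plate as an unmatched inoculum and leave it out of the comparison.

Only if the fresh knockout still lags on YPD would I check its genotype by PCR and streak it on glycerol to look for petites.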